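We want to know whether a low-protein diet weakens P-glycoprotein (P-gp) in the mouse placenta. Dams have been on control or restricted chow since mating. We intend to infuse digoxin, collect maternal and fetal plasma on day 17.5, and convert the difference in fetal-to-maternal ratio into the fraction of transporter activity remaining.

A steady-state ratio arises when drug entering the fetus balances drug leaving it. Write it as K/(1 + aE), where K is the ratio without P-gp, E is normal pumping strength and a is the fraction remaining. Knockout raises it by R = 1 + E, so partial loss raises it by R/[1 + a(R − 1)].

However, mouse P-gp sits between two syncytial layers whose cytoplasms connect through gap junctions. Drug taking that route misses the pump, scaling E by 1/(1 + 2Pgj/Pdiff), where Pgj and Pdiff are junctional and passive membrane permeabilities. Narrow, poorly permeable digoxin apparently escapes this way, leaving R near 1.4. Bulky, lipophilic paclitaxel has R near 7.5. Setting a = 0.5 predicts rises of about 17% and 75%, respectively.

Therefore, infuse paclitaxel, starting at 3 µg/h subcutaneously for 48 hours, and verify the plateau. Since diet may alter binding, dialyse plasma from both groups and multiply each ratio by the fetal unbound fraction over the maternal one. The junctional route remains an inference, so check R with knockouts.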